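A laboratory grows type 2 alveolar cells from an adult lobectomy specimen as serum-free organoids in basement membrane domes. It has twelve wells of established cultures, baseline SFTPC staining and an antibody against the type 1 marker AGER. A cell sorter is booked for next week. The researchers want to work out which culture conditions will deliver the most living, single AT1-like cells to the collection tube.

Most people would first remove Wnt activators and growth factors and add a LATS inhibitor, because that stains most convincingly. But consider how a sorted cell arises. It must grow, acquire AGER and survive release with its marker intact:

Yield per dome = cells present × fraction AGER-positive × fraction of those recovered as live, detectable singlets.

Staining reports only the middle term. Withdrawal threatens both others, because adult organoids can become small, vacuolated and very hard to separate unharmed. LATS inhibition activates YAP and induces AGER even with the growth signals present, so that sacrifice is unnecessary.

It follows that you should add the inhibitor to complete expansion medium. After about ten days of expansion, try 10 µM TRULI for seven days, feeding every two to three days. Triturate in TrypLE at 37°C, checking every four minutes until most cells are single, which may take thirty. Quench cold and sort for AGER, expecting largely transitional cells among remaining AT2 cells.

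This advantage rests on growth, appearance and handling. Validate surface staining, and choose the dose by measuring the whole product on spare domes.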